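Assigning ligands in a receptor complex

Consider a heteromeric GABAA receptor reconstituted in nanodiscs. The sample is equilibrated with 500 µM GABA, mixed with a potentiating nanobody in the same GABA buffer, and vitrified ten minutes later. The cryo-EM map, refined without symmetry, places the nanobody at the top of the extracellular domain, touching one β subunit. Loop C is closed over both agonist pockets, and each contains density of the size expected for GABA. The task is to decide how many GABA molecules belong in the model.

A map records what reached each pocket before freezing, and that can depend on the order of mixing. A potentiator supplied ahead of agonist may shut the lid of a subunit it touches, even from far away, leaving that pocket empty at normally saturating concentrations. In this preparation, however, GABA had equilibrated with the receptor before the nanobody arrived, so the nanobody could not have barred its initial entry. The ordinary reading holds. Build one GABA into each of the two densities, refine, and check the fit as usual.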